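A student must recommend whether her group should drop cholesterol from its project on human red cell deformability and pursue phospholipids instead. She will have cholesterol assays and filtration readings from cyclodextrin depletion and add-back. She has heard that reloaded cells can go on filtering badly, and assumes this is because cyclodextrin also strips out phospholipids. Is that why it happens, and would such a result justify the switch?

**What recovers when the cholesterol goes back in?**

Take fresh cells given 0.9 mM methyl-β-cyclodextrin for 30 minutes, then 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes, at room temperature. Their cholesterol content recovers fully. Their cholesterol-enriched rim domains do not, and they cross 1.2 µm filters about as poorly as depleted cells.

**Is phospholipid loss the reason?**

It is one candidate, and the missing rim domains are another. Neither has been shown to cause the defect, and nobody knows why the domains fail to return. A shortage of total cholesterol is ruled out, but that leaves open a role for where the cholesterol sits.

**What should she recommend?**

She should compare content and filterability in untreated, depleted and reloaded cells, plus cells given a cyclodextrin–cholesterol mixture that leaves content unchanged. Only a return of both readings to untreated levels counts as rescue. If the mixture control filters badly, she should troubleshoot the reagent and handling. If it filters well and add-back restores content alone, she should keep cholesterol in the project and try another add-back dose or duration, with rim domain imaging.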